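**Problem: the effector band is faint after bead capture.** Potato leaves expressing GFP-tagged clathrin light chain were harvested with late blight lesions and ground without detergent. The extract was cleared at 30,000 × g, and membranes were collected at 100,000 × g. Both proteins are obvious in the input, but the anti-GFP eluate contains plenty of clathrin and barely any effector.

This pattern can arise when bait and effector sediment together on different vesicles. Plant clathrin lingers on early endosomes, so the larger compartments carrying both probably left in your clearing spin.

Repeat the preparation, keep the 30,000 × g pellet, resuspend it without detergent and make it your main bead input. Capture the faster pellet alongside it. From equal tissue amounts, compare total eluted effector and effector divided by captured clathrin, since inputs cannot identify the better fraction. Evidence comes from limited work in Nicotiana benthamiana, so confirm the preference in potato.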